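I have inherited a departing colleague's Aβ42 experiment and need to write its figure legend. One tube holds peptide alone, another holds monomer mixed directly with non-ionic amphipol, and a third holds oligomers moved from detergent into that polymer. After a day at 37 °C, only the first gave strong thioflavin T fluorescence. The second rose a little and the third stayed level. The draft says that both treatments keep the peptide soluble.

I cannot treat those two low readings as one outcome. Trapping ready-made oligomers should keep fibrils away, but starting from monomer can give masses of fibrils that the dye barely registers. Polymer might be shielding their surfaces. That explanation is tentative and the observations behind it are few, so I need to see these samples myself.

I will book the electron microscope and stain all three at a matched age. My starting conditions will be about 15 μM peptide, one minute on glow-discharged carbon grids, and 0.75% uranyl formate. A fourth grid with just amphipol will keep me from mistaking its 5 nm spheres for oligomers.

If field after field from the second tube shows fibrils, the legend must say that fluorescence missed them. If the third shows none, I will still confirm its contents by size exclusion chromatography and limited proteolysis. Rereading the fluorescence would merely repeat any error. Until I have images, I am replacing "keep the peptide soluble" with "give reduced thioflavin T fluorescence."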